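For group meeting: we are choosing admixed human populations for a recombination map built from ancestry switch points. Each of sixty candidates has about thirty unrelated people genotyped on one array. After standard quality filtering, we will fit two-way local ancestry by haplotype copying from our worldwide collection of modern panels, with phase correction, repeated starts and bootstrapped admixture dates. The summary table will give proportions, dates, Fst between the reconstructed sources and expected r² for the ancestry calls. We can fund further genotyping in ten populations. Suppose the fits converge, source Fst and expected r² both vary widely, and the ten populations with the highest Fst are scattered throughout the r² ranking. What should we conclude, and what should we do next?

We would expect more divergent sources to be easier to tell apart, so the scatter needs explaining. Failed optimisation is unlikely if repeated starts agree, and one array with phase correction leaves little room for technical differences between populations. Thirty people will give some noise, particularly where the minor ancestry is scarce, but probably not enough to scramble widely varying values.

For high divergence to yield confident calls, tracts must be long enough to span informative markers, and our panels must contain haplotypes that distinguish the sources. We have dates to judge tract length, but nothing in the table tests the panels. A worldwide modern collection can still lack a close relative of a source that has vanished or survives only in mixed form. Two very different ancestries could then copy from much the same donors. Both Fst and expected r² come from that same fit, so neither independently validates the other, and convergence would not reveal the problem.

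We therefore should not conclude that divergence is irrelevant. Differences in admixture age and panel match are plausible explanations, though we cannot yet say which dominates. Simply taking the top ten by r² is also risky. It measures the model's confidence across sites and tends to favour recent admixture, whose long tracts are easy to call but supply few of the switches our map needs.

Before committing the genotyping money, we should calculate Fst between each reconstructed source and its closest panel, and see whether poor matches explain the low r² values left over after allowing for date and proportion. For the adequately matched candidates, we should then simulate admixture at their fitted dates and proportions, withholding the donor haplotypes from the reference set. The ten to fund are those yielding the most correctly localised switches per person with few false ones.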